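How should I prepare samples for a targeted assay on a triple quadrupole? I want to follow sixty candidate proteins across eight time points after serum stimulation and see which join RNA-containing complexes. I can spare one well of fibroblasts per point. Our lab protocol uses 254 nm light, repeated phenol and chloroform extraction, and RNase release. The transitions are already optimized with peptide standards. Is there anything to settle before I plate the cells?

Settle the crosslinker, because even a sensitive instrument cannot measure protein discarded during extraction. UV brings only a little bound protein to the interphase. From single wells, weaker candidates could fall below your quantification limit and look unresponsive.

At each time point, give the cells 10 minutes in 0.1% formaldehyde in PBS at room temperature, then 5 minutes in 125 mM glycine. Carry out three phase separations, keeping the interphase each time. Precipitate it, redissolve it, heat it at 95 °C for 20 minutes, and cool it before RNase treatment. Your analytes are in the organic phase of one last separation. Expect substantially more protein, and do not raise the dose, since specificity with heavier fixation is unestablished.

Support comes from a small marker set in HEK293T cells, so add hnRNP C, SRSF1, actin and histone H3 to your assay. Run equal portions of fixed, irradiated, untreated and RNase-free preparations. The first two markers should depend on RNase, and the other two should be excluded. Save UV for asking whether a responding protein contacts RNA itself.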